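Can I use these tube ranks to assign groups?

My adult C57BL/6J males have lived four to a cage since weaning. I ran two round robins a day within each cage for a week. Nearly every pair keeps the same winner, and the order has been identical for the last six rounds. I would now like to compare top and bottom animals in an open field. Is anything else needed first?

You can go ahead. Tube ranks are doubtful when singly housed strangers meet only in the tube, since they probably lack the territorial experience that establishes a hierarchy. Those animals call for home-cage resident-intruder encounters first, although laboratories report mixed results and each should check its own reversal rates. Your males have lived together since weaning, so the tube is reading relationships that already exist. Your consistent winners and six unchanged rounds bear that out. Assign the ranks and run the open field.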